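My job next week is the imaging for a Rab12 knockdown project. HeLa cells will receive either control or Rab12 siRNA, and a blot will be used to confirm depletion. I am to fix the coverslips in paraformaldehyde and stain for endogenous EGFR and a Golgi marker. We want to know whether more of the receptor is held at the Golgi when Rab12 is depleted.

Rab12, HeLa and the Golgi together make me wonder whether I need cold digitonin before fixing. That step is useful when the stained protein is overexpressed HA-Rab12, which looks diffuse after direct fixation and gives a Golgi pattern after the cytosol is rinsed away. Most likely its soluble fraction obscures the bound one. Not every lab sees the same thing, so for that job I would compare both preparations against a marker.

Here, though, my antibody is against EGFR. It spans the membrane, so there is no soluble cytosolic pool of receptor to rinse away, and receptor held at the Golgi is visible with ordinary fixation. Rab12 is only the knockdown target. Extraction would add handling and disturb the plasma membrane, where some of the receptor sits.

I need matched acquisition settings, a Golgi outline drawn from the marker channel, and the fraction of each cell's EGFR signal inside that outline. I will fix both groups directly, permeabilize afterwards and stain as planned.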